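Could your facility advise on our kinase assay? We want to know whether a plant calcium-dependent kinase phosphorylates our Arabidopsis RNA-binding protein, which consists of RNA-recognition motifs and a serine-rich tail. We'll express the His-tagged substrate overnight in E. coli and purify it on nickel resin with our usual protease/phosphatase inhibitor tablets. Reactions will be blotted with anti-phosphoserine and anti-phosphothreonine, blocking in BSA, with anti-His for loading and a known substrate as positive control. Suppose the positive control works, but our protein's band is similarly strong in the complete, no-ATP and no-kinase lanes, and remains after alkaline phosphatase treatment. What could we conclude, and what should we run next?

A band that is just as strong without ATP or without kinase was not produced by the reaction. The positive control shows that the enzyme and detection work on that substrate, but it cannot tell me what the antibodies recognise on this one.

General phosphoserine and phosphothreonine antibodies are useful when the unmodified protein gives little signal, so that added phosphate stands out. A purified band with a serine-rich tail may break that assumption, because it presents a dense array of similar sites on which weak, phosphate-independent binding can add up. That is my leading explanation, and it fits the resistance to phosphatase. Blocking in BSA removes milk phosphoproteins as a cause, while anti-His controls for loading but says nothing about specificity.

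Could the protein really arrive phosphorylated? E. coli has some serine and threonine kinase activity, although it lacks the dedicated kinases that heavily modify such tails in plants, so extensive phosphorylation seems less likely. The phosphatase result does not exclude it, since inhibitors from the tablets could have carried over, or bound bacterial RNA could shield the tail. Either way, this background could conceal real transfer by the plant kinase, and the antibodies might not recognise the new sites anyway. The blot therefore supports neither calling the protein a substrate nor ruling it out.

Adjusting antibody dilutions or repeating the phosphatase treatment might explain the band while leaving the actual question open. Radiolabelled ATP reports only phosphate added during the reaction, regardless of epitope or earlier modification.

I would next run the assay with gamma-32P ATP, calcium and magnesium, followed by SDS-PAGE and autoradiography, keeping the existing no-kinase and positive controls. I would first exchange the substrate into kinase buffer to remove residual inhibitors, and include a kinase-only lane, because these kinases autophosphorylate and could give a misleading band. Label at the substrate's position that requires both proteins would establish phosphorylation in vitro. If there is none while the positive control labels well, I would report no detectable phosphorylation of this recombinant protein under these conditions.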